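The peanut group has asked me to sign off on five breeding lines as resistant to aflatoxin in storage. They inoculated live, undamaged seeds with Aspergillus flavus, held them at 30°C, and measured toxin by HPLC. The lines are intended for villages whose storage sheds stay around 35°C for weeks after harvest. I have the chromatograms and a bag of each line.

I must repeat the assay at 35°C, alongside 30°C, before signing. A living seed's resistance can collapse in heat that still allows abundant aflatoxin, leaving a good line as contaminated as a poor one. The evidence I know is limited and comes from maize, so I need to check peanuts directly.

I will include a susceptible line, match moisture, isolate and duration, and run three replicates twice. Only lines that stay well below the susceptible one at both temperatures get my approval.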